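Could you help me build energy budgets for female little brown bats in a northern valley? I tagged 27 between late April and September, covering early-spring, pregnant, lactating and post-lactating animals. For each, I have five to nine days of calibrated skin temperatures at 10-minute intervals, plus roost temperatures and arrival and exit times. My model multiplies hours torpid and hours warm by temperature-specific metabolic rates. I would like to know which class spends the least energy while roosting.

Your ranking depends on which hours you call torpid, so settle that first. In a cool valley, bats can stay cold for days and even leave with cool skin. A cutoff based on the mode or the pre-emergence reading would then label torpid hours as warm and inflate their cost. Early-spring and post-lactating females are most vulnerable, so the ranking itself could change.

1. Combine all valid readings for each female across her whole tracking period, since single days may lack warmth.

2. Subtract 3°C from her 80th percentile. For example, 34.5°C gives a cutoff of 31.5°C.

3. Draw both values on her trace, and compare cutoffs among classes. This check matters most, because the percentile is warm only if more than about a fifth of her readings are. A cutoff in the twenties, or a long cold stretch scored as normal, signals failure.

4. Mark a bout wherever two or more consecutive readings fall below the cutoff.

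5. Count each day from final return to next emergence, or midnight to midnight if she stays in. Drop days missing over 60 minutes.

6. Total the daily bout minutes and note the daily minimum skin temperature.

7. Retain females whose cutoffs failed, but report their torpor durations as lower bounds. Your model will tend to overstate their expenditure. No percentile can fix a record that is never warm.

8. Run the budgets, then rerun them with a higher percentile, with different margins, and without those females. See whether daily minima, which need no cutoff, support the same class differences.

These safeguards are sensible but untested, and the percentile and margin have not been physiologically validated. Skin can also differ from core temperature by as much as 6°C. Report the ranking as unresolved if it shifts between runs. A firmer threshold would require measuring core temperature or metabolic rate alongside skin temperature.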